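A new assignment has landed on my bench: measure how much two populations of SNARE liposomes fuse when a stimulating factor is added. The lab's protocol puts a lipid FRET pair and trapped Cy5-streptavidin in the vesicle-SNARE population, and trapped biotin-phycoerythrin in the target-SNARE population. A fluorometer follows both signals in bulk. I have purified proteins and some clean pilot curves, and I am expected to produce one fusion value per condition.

What I most need to know is whether the answer survives trading the probes between populations. It may not, particularly for neuronal SNAREs with synaptotagmin-1 C2AB. Clean replicates and leakage protection leave that question open.

I therefore need two versions of each population. One version encloses Cy5-streptavidin and has Marina Blue-PE and NBD-PE at 1.5 mol% apiece, and the other encloses biotin-phycoerythrin. My starting conditions are one protein per 600 lipids, 0.25 mM lipid from each population and 4 µM content probe at loading. Extra Cy5-streptavidin might worsen any imbalance.

Next I check that counterparts agree in lipid concentration, reconstituted protein, size and spectra, both intact and in detergent. Without that, a difference could just be a bad batch.

For each condition, I pair dye-bearing vesicle liposomes with phycoerythrin target liposomes and run the converse alongside, repeating on independent preparations. I add 5 µM unlabeled streptavidin outside, except when calibrating content with detergent. For neuronal SNAREs, I would also include Munc18-1, Munc13-1, NSF and αSNAP together as a benchmark expected to look similar both ways.

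Then I calibrate. Several dye densities in each membrane give me E = 1 − F/F₀, using donor readings before (F) and after (F₀) detergent, corrected for dilution. A single round between equal-sized liposomes halves density x, so the normalized rise above baseline is [E(x) − E(x/2)]/E(x), only around 15–20%. I also cross-titrate the content probes. Added Cy5-streptavidin should level off near 1:1, while phycoerythrin may still add signal at fourfold excess.

Finally, I present both arrangements. Agreement, with content mixing and calibration, supports a fusion value. Disagreement beyond batch variation rules out quoting either number or splitting the difference, and suggests lipid transfer or uneven participation. Those causes are unproven, and the content evidence rests on one probe pair, so I must measure the effect in my own system.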